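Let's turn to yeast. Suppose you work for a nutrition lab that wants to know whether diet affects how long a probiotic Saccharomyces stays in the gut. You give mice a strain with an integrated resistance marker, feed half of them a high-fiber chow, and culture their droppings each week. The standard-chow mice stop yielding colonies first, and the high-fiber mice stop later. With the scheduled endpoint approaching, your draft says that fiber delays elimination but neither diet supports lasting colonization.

What did you actually measure? You measured yeast coming out of a mouse. To claim that none remains, you have to look inside. Some gut bacteria escape fecal detection for months while intestinal contents hold ten or even a hundred times the detection limit. That evidence is slim, and it may not extend to yeast, so you test it.

Keep all the mice, however long they have been negative, to the same final day. Collect one more dropping, and at necropsy take four separate samples of contents, from the proximal small intestine, ileum, cecum and colon. Avoid carryover. Weigh them, homogenize them and plate dilutions on the agar you used all along.

Now multiply colonies by dilution factor and suspension volume, and divide by both the volume plated and the sample mass. That is your CFU per gram. One colony in that calculation gives your detection limit.

Compare diets region by region, looking at loads and how many mice are positive. Confirm that any unexpected colonies are your yeast. If they are, you have carriage without detectable shedding. If every plate is blank, write "undetected," and give the sites and limits.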